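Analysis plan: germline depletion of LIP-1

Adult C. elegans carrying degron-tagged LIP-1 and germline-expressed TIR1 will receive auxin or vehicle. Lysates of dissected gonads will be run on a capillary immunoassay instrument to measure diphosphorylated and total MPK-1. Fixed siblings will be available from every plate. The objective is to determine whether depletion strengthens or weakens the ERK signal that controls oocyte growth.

The conventional analysis would read a higher phospho-to-total ratio as stronger signaling. However, lysates discard location, and phosphorylation can move against output. Removing rskn-1 adds signal in the loop yet counteracts activated Ras, whose small oocytes are linked to early pachytene activation. We will assume no direction for LIP-1, because laboratories disagree even about the same mutant allele.

The primary endpoint will therefore be oocyte size, with and without auxin, in otherwise normal, weak mpk-1 and activated let-60 animals at 20 and 25 °C. Depletion will be classified as lowering output if it enlarges oocytes in both sensitized backgrounds, and as raising output if it shrinks them in both. Mixed results will be reported as unresolved.

To locate any change, treated and control gonads will receive distinct marker antibodies before pooled staining and imaging at the control exposure. Early pachytene, midpachytene, loop and proximal oocytes will be analyzed separately. HTP-1 phosphorylation will provide a cross-check. The lysate ratio will remain descriptive, and conclusions will not be extended to other outputs, such as apoptosis.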